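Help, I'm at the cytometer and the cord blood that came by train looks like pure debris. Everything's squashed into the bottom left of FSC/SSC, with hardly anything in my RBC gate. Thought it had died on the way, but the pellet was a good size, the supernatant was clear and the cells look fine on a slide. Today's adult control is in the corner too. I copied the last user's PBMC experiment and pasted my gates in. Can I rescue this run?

Very likely, yes. With intact cells and the adult control in the same corner, the copied PBMC scatter settings are almost certainly wrong for your red cell gates.

1. Take the cord sample off and set up on the adult control.
2. Load the instrument settings from your last good RBC experiment, since pasting gates doesn't bring them along. An old FCS file usually lists the voltages.
3. If you don't have those, switch FSC and SSC to log and adjust the voltages or gains until the main cloud sits mid-plot.
4. Lower the FSC threshold until the whole cloud is visible, because a PBMC threshold can discard red cells. Run buffer alone to see where the noise starts.
5. Redraw the RBC and singlet gates, leaving room for the larger cord cells. Check fluorescence voltages with unstained and positive controls, and clear the inherited compensation.
6. Rerun every tube on the same settings, as voltages and thresholds can't be corrected in recorded files. Use fresh aliquots for any timed stimulation.

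If the cloud won't move or the event rate is erratic, run QC beads. If those look wrong too, check the sheath, prime out bubbles and clean for a clog, or move to another cytometer. Once it works, save the experiment as your RBC template.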